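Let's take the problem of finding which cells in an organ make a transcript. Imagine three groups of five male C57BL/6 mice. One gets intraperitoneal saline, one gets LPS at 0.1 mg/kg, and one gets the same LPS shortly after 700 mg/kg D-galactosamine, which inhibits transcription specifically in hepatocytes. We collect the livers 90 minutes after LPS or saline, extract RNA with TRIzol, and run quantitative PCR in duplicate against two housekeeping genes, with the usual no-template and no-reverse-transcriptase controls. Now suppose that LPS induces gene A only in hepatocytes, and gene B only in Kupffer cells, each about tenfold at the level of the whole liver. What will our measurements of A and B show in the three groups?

Let's draw the two cell types and follow the drug. Hepatocytes take galactosamine through their very active galactose pathway, trapping uridine as UDP-sugars and draining the UTP needed for transcription. Kupffer cells largely escape this and can still respond to LPS. Whole-liver RNA gives us the sum of the two responses.

We should first ask whether the block arrives in time. At 700 mg/kg, UTP falls steeply within roughly half an hour, and galactosamine has a head start. LPS must be absorbed and trigger signalling, often through Kupffer cell cytokines, before hepatocytes respond. A little early A transcript could slip through, but preserving most of a tenfold induction would require transcription to continue for much of our window, which is unlikely.

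Next, this combination famously kills hepatocytes through TNF, so could we mistake injury for selective inhibition? To erase A's induction that way, we would need widespread hepatocyte loss or dysfunction by 90 minutes. At that point TNF is only around its peak, and substantial apoptosis typically comes at roughly five to six hours. We are sampling well before the damage could explain the pattern.

Finally, our housekeeping genes also stop being transcribed in hepatocytes. However, typical reference transcripts last many hours, so their decline over 90 minutes should be small beside a tenfold effect.

So, setting saline to one, we expect both A and B to be near ten with LPS alone. With galactosamine plus LPS, A should stay near baseline, perhaps slightly above it if some transcription escapes, or below it if its existing message is short-lived. B should remain induced at roughly tenfold, though it needn't match the LPS group exactly. Loss of A's induction alongside preservation of B's will distinguish the hepatocyte response from the non-hepatocyte one, although these measurements alone wouldn't identify B's source specifically as Kupffer cells.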